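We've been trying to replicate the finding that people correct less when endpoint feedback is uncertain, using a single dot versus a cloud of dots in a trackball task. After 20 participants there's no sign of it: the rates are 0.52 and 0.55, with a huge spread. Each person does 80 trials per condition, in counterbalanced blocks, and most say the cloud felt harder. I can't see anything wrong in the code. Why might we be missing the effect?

My first suspicion is the way the rate is estimated. If you fit all 80 trials, large, same-signed errors from learning the trackball's gain can pull both rates down, by different amounts in each person. Plot signed errors in order. If unperturbed blocks show early learning, expand a window backward from the last ten trials, keep the one whose robust mean error has the narrowest 95% confidence interval, and refit there. This rule can pick badly, so check that the window is flat, near zero and not very short, and that a later start gives a similar rate.

Even then, if you regress the change in aim on people's own previous error, motor noise appears on both sides, and someone who never corrects can score near 1. Weaker correction can also allow more drift, so the measure may barely separate conditions. Simulate learners with true rates of, say, 0.4 and 0.2, using your trial counts and realistic noise, and run them through your script. If it can't reliably tell them apart, the null says little. The fix is to add random feedback shifts and regress the next change in aim on those, without the window rule. If you already imposed shifts, you can try that today.

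Next, the cloud may not be uncertain enough. People average dots well, and the center's uncertainty is roughly the cloud's SD divided by the square root of the number of dots. If you recenter each cloud on the true endpoint, it is more informative still. Feeling harder doesn't establish that it's less precise. Have a few people locate briefly flashed clouds, and compare their error with their movement scatter. If it's much smaller, try about five dots, a wider spread and a 100 to 200 ms display. Also hide the cursor during movement, since seeing it makes the endpoint display redundant.

Third, the estimates are noisy. With 80 trials, each rate has a standard error of roughly 0.1, which could explain a good part of your spread. Compute the confidence interval on the paired difference and see whether it includes the published effect. Check for an order effect too, as a strategy can carry over between blocks.

Before adding participants, I'd pilot six people with practice until errors level off, imposed shifts, a verified cloud and about 200 trials per condition, interleaved, then size the study by simulation. If that study's interval excludes a meaningful effect, run the original protocol exactly to see whether the difference lies in your trackball task.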